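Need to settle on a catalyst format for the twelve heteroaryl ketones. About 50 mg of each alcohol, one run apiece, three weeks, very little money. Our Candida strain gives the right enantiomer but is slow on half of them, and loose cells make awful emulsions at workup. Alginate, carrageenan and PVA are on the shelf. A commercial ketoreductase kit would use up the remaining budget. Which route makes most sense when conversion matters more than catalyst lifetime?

I'd use your Candida in small alginate beads, made fresh and loaded heavily. Alginate is the gentlest and quickest of the three and should largely remove the emulsions. Carrageenan needs warm handling, and PVA's durability buys nothing in a single run.

Mix wet cells with an equal weight of 4% alginate, drip through a fine needle into 0.1 M calcium chloride and cure for 30 minutes, aiming for 2 mm or less. For each ketone, start with 80 mg in 1 mL DMSO, 15 to 20 g of beads and 40 mL of 50 mM MES at pH 6.5 with 3% glucose. Avoid phosphate, which softens the gel. Shake loosely covered at 28 to 30 °C for up to 72 hours, restoring glucose and pH daily.

Test the slow six first on 5 mg, with twice the beads per milligram. Include beads cured for 12 hours in chilled 2% zinc chloride and washed well. With C. parapsilosis, zinc can take sluggish ketones substantially further, at the cost of bead lifetime. Your strain may differ and the gain may not hold with glucose, so run matched zinc and calcium beads with 4% isopropanol in 25 mM Tris at pH 7, checking conversion and ee.

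Any still below half conversion at 48 hours can go to free cells, spun down before extraction. Buy enzyme only for those that fail both ways, deciding by day ten to allow for delivery.

At workup, bring pyridyl products to pH 8 to 9, saturate the liquid with salt and extract with ethyl acetate. Extract the beads separately, since they can hold much of your alcohol.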